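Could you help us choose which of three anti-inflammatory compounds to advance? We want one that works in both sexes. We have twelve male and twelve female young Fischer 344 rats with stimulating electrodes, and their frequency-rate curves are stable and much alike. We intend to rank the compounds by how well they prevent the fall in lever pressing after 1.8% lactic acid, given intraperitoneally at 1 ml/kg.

Set the acid separately for each sex before ranking anything. Expect 1.8% to lower maximal rate substantially in females but barely in males, who need around 5.4% for similar depression. Your plan could make a modest compound seem male-specific.

Pilot rising concentrations in a few rats of each sex, and choose those giving comparable, partial losses of maximal rate. Do not take females to 5.4%, since one injection can almost stop their pressing, without full recovery in two weeks. Support for this is limited and other laboratories report mixed findings, so trust your pilot over my numbers.

From sigmoid fits, calculate each session's fall in maximal rate and rise in log half-maximal frequency. Females may show only the former. Confirm every rat's original baseline before its next test. Counterbalance the compounds, vehicle, and a ketoprofen control (3 mg/kg subcutaneously, 30 minutes before acid).

Then rank within each sex, reporting the acid strength, and favor a compound that performs well in both. Matching behavior does not establish equal pain.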